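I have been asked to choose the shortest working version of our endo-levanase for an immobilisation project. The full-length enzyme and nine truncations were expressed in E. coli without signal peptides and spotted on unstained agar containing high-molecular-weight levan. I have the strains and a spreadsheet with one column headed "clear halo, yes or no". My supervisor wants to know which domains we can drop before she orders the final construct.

The domain boundaries will only be as good as the activity calls, and I cannot treat "no" as inactive. Partial digestion can turn levan agar cloudier, and even a very active clone may produce just a turbid halo. This spreadsheet lumps such clones together with those that did nothing. I could end up calling a dispensable domain essential, so I need to score them again.

1. I will pour LB agar with 5 g/L dialysed high-molecular-weight levan, adding 0.5 mM IPTG if our vector needs it.
2. I will spot 5 µL of each overnight culture, including full-length and empty-vector controls. If we have purified enzyme, I will also spot about 20 µg in 5 µL, which may give a clear centre edged with turbidity.
3. After a night at room temperature, I will record cloudiness and clearing in separate columns. Either makes a truncation a candidate.
4. I will take plugs under the growth, inside each zone, at its border and far away, and melt them at 100°C.
5. I will put 0.5 µL of each on a silica thin-layer plate with levan, fructose, sucrose, 1-kestose and nystose standards, then develop it twice in the fume hood in chloroform, methanol and water (90:65:15 by volume).
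6. I will dip it in water-saturated butanol with 3% urea and 1 M phosphoric acid and heat it for 10 minutes at 120°C.

Uncut levan stays at the origin. A ladder absent from distant and empty-vector plugs supports retained endo-activity. Fructose alone could mean exo-cleavage or very extensive digestion, so doubtful constructs get a liquid time course. These appearances have little evidence behind them across enzymes, so I will check our full-length control first.

Finally, I will compare initial reducing-sugar release in lysates, because halo clarity cannot rank them. I will recommend the shortest construct that keeps both the ladder and a useful rate.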